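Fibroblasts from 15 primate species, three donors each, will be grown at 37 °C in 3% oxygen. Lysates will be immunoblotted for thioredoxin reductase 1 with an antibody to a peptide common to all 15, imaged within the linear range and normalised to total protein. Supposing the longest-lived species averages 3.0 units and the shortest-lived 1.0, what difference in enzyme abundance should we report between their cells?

Let's follow one fibroblast from incubator to lysis. It has been growing at 37 °C, close to primate body temperature, and at 3% oxygen, close to what it would meet in tissue. Its thioredoxin reductase 1 has settled to a level set by synthesis and turnover. Then we open the door, carry it to the bench and wash it in air-saturated buffer.

Could that oxygen jump change what we measure? Within minutes the cell may oxidise some thioredoxin and begin stabilising Nrf2, which induces this enzyme. But appreciably enlarging the existing pool takes hours of transcription and translation. To create our result, a few minutes of handling would have to triple the pool in one species alone. With an ordinary prompt harvest, we capture essentially what the cell held in the incubator.

Now the enzyme is denatured and sitting on the membrane, where we might worry that the antibody prefers one species' version. That would take a roughly threefold binding difference to explain the bands. Yet each version presents the same peptide, and unfolding largely removes differences in its surroundings, so there is little basis for such a preference. With linear imaging and total protein normalisation, signal should track amount.

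We should report about threefold as much thioredoxin reductase 1 per unit of total protein, or 200% more, in fibroblasts from the longest-lived species as in those from the shortest-lived, under these culture conditions.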